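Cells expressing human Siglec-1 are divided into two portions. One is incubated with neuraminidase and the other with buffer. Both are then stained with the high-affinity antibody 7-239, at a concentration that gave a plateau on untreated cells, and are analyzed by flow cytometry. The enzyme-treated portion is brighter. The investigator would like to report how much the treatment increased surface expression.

**Does brighter staining establish that there is more receptor?**

No. Densely tethered sialic acids on the same cell can mask Siglec-1 from 7-239, so removing them is expected to increase staining. Neither nanomolar affinity nor a titration plateau guarantees that every receptor was counted.

**Which antibody would better reflect abundance?**

Clone 7D2 would, because it changes only slightly after desialylation. Both clones block ligand binding, so that property does not predict masking. The evidence comes from one overexpressing line, and other cells need validation.

**How should the experiment be run and interpreted?**

Verify desialylation with MAL-II, titrate each clone on both portions, and stain in separate tubes. Calculate each clone's treated-to-buffer ratio from background-subtracted medians, then divide the 7-239 ratio by the 7D2 ratio. If this uncalibrated index repeatedly exceeds one and 7D2 is nearly steady, access has improved at similar abundance. Confirm that Siglec-1-dependent GM3 liposome binding rises, without normalizing it to 7-239. Should both clones climb substantially, measure abundance by surface biotinylation and immunoblotting.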